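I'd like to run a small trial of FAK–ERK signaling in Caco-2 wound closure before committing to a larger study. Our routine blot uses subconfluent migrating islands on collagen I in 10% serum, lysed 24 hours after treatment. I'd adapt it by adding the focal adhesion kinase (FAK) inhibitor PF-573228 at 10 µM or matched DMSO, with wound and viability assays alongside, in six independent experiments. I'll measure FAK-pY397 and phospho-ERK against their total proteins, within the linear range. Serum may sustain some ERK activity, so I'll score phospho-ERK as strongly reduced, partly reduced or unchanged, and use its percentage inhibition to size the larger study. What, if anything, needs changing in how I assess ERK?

Let's start with what that band represents. Phospho-ERK over total ERK is the balance of phosphorylation and dephosphorylation at the moment of lysis, averaged across the islands. Your linear range and total proteins cover quantification, DMSO covers the solvent, and viability will flag dying cells. FAK-pY397 will show whether FAK is still inhibited.

Serum could keep ERK active independently of FAK, and you've allowed for that. But all three of your categories assume ERK can only fall or stay put. Does that hold after 24 hours? ERK restrains its own upstream activators and induces its own phosphatases, so an early drop releases those brakes. With 10% serum still driving the receptors, the signal could recover or overshoot. A day at 10 µM also leaves room for altered adhesion, stress and off-target effects, any of which could raise phospho-ERK in viable cells.

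So you could see suppressed FAK-pY397, slower wound closure and increased phospho-ERK together. I can't say that you will, but nothing here excludes it, and your scoring has nowhere to put it. An unchanged band is ambiguous too, since it could mean either that ERK never responded or that it fell and came back. Six experiments would sharpen that number without separating those histories. And sizing the larger study on percentage inhibition could mean powering it for a decrease that doesn't exist at that time.

I'd make two changes, then. Replace the categories with the treated-to-DMSO log ratio of normalized phospho-ERK in each experiment, analysed two-sided so that an increase counts as a result. Also add an early lysate, at about one hour, beside the 24-hour one. Then size the larger study from the variability of those ratios and the smallest change you'd care about, in either direction.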